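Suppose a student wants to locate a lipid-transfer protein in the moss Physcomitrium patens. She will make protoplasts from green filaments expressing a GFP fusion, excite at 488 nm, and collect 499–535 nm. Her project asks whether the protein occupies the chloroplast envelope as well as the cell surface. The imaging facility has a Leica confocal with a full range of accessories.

**1. Would a green ring around each chloroplast settle the matter?**

No. Chloroplast autofluorescence can form just such a ring, even though chlorophyll's emission peak is far away in the red. This is established for Nicotiana benthamiana mesophyll protoplasts expressing aquaporin-GFP, so she should test for it in moss before trusting an outline.

**2. How can she tell whether a doubtful ring contains GFP?**

She should measure its fluorescence lifetime, which separates GFP from background of the same color. With Leica FAST FLIM, she would use a ×40 water objective (NA 1.1), excite at 473 nm, detect at 493–550 nm and accumulate each line 10 times. Unmistakable GFP, such as a labeled plasma membrane, provides the reference.

**3. What should she conclude from each outcome?**

A component with the reference lifetime supports envelope localization once markers place it on that membrane and exclude the neighboring cytosol. Without such a component, traces remain possible, but she should write "no detectable envelope GFP" and report only the location that is clearly labeled.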